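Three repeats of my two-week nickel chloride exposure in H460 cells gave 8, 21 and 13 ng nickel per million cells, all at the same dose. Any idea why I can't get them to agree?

My best bet is variation at harvest. Nickel on cells and plastic inflates the result, while intracellular nickel leaks out during slow washing. Use one quick, ice-cold wash with PBS containing 1 mM EDTA, then two with PBS, identically timed.

Next, match confluence and time since the last dose, for example 80% and 24 h. Keep one serum lot, since albumin binds nickel and limits uptake. Counting errors also matter, so count the suspension you actually digest and cross-check against protein.

To locate the problem, rerun leftover digests together with a spike and blank. If they now agree, it was analytical. Otherwise, harvest three parallel dishes plus a cell-free dosed dish. Scatter within that set implicates washing, counting or contamination, while agreement points to culture conditions or stock differences between repeats.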